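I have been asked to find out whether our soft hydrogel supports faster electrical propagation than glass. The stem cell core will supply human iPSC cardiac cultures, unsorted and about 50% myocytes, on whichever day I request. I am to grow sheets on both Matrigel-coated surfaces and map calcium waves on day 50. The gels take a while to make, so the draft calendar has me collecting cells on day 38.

The collection date worries me most. Twelve days sounds like ample recovery, but unsorted cardiomyocytes lifted after roughly day 20 can lose much of their ability to rebuild a connected sheet. If both surfaces carried loosely linked clumps, my velocities would say little about the gel.

So I need the gels ready first. I will ask for beating cells on day 15, inside the day 12-18 window, and seed both surfaces that day. They will then age in place for 35 days, well beyond the 10 needed before mapping. That means checking that the gel lasts five weeks in medium. If it does not, I should bring the recording forward and leave the seeding date alone.

I will also keep some wells undissociated as a reference, and look for unbroken waves and 1:1 capture at 60 and 100 bpm. Good connexin 43 staining would not settle the matter.

The age limit comes from one laboratory, so I will try our line on glass with transfers on days 14, 18 and 24, mapping everything on day 50.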